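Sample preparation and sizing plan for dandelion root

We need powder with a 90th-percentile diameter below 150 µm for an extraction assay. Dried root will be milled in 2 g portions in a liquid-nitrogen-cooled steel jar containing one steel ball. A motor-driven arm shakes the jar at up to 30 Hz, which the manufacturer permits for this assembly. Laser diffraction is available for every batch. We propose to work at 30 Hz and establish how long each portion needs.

We will keep the frequency at 30 Hz and vary only the duration. A preliminary search for an intermediate rate matters when a magnetic field drives the impactor. In those mills, the top rate can leave coarse powder despite extra grinding, perhaps because the field reverses in mid-stroke. Here a motor moves the whole jar through a fixed path, and faster shaking generally gives harder and more frequent collisions. The ordinary time series is therefore appropriate.

1. Cut and mix the root, then weigh out 2 g portions. Use the same jar size and ball throughout.
2. Precool the loaded jar as the manufacturer directs, so that the tissue is brittle before grinding starts.
3. Mill separate portions for one, two, four and six 2-minute cycles at 30 Hz, recooling between cycles. Separate portions prevent sampling from changing the load.
4. Allow each jar to reach room temperature before opening it, to keep condensation off the powder.
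5. Measure all powders with identical dispersion settings. Record the median and D90, the diameter below which 90% of the particle volume lies.
6. Plot D90 against total grinding time and select the shortest program that falls comfortably below 150 µm.
7. Repeat that program on three new portions, and adopt it if all three pass. Repeated readings of a single powder will not count as milling replicates.

If D90 levels off above the target, we will check the dryness of the root, the cooling, the jar filling and the ball size. We will also inspect the powder under a microscope to distinguish clumps from unbroken fibers. The final method will state the jar, ball, load, frequency and cooling schedule alongside the grinding time.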